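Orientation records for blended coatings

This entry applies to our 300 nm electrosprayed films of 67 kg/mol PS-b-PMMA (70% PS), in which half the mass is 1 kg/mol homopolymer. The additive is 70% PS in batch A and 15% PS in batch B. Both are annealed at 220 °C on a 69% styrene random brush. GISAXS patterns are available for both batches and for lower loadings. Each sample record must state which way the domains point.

Most people would first consult neat-copolymer values: about 70% styrene stands cylinders up, while lamellae need 55–60%. Here, expect the reverse: horizontal cylinders in A and mostly vertical lamellae in B.

1. Calculate total PS, because it sets morphology. Use (1 − h)f + hs, where h is the homopolymer mass fraction, and f and s are the PS fractions of copolymer and additive. A gives 0.70, suggesting cylinders. B gives 0.43, below the lamellar boundary of roughly 0.45–0.6.
2. Ask which additive each orientation keeps off the substrate, because short chains probably gather there. Horizontal cylinders let abundant PS homopolymer cover the PS-rich brush. Horizontal lamellae would shut out B's plentiful PMMA homopolymer, whereas vertical lamellae admit both.
3. Track the primary peak q* from low loading, because the brightest reflection can change. A dominant in-plane peak near 0.87q* indicates horizontal cylinders. Integer multiples without a ring indicate vertical lamellae.
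4. Image a cross-section before completing the record, because the evidence behind this expectation is narrow and substrate enrichment is only inferred.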